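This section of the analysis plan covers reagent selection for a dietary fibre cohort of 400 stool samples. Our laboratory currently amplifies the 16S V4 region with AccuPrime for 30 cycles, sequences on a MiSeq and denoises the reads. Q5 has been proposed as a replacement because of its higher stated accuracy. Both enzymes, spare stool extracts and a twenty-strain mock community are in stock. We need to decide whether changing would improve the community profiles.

The primary endpoint will be the percentage of chimeric reads in the mock. Stated accuracy does not predict how often partial products prime on another strain's template. Q5 could lower raw base errors while raising chimeras severalfold, a poor exchange because denoising corrects most base errors and chimera callers miss many hybrids. Evidence for that ranking is narrow, so we will check it under our conditions.

Both enzymes will amplify the mock and four stool extracts at 22, 26 and 30 cycles. Before chimera filtering, each mock read will be aligned to the references and to all their possible two-parent hybrids. Reads that fit a hybrid better by three or more bases will count as chimeric, and we will divide their number by all mock reads and multiply by 100.

Secondary endpoints will be usable yield, base errors in the other reads before and after denoising, and the fraction of chimeric reads our caller catches.

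AccuPrime will stay unless Q5 offers a better balance of chimeras, denoised errors and yield. We will use the lowest adequate cycle number and establish a new quality baseline after any change.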